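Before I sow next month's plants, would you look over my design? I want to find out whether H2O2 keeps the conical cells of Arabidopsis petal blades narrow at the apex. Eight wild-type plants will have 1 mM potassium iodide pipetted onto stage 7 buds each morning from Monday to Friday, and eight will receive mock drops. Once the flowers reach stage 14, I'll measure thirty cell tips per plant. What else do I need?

Most people would start by showing that an H2O2 dye dims, then blame any widening on lost peroxide. However, repeated iodide treatment also increases the dihydroethidium (DHE) superoxide signal in mature Arabidopsis petals. That finding comes from one dye and images nobody quantified. Other labs see superoxide staining decrease in ROS-overproducing mutant or pathogen-exposed roots, so your plan needs its own superoxide measurement.

Collect two sets of petals from all sixteen plants into 50 mM PBS, pH 7.4. Give one set 40 µM DHE for 30 minutes, then excite at 514 nm and collect 520–600 nm. Give the other 10 µM CM-H2DCFDA for 30 minutes, wash three times in PBS, then excite at 488 nm and collect 500–570 nm. Keep settings fixed between groups and measure equivalent epidermal areas in ImageJ.

You should anticipate wider tips, a weaker H2O2 signal and stronger DHE. Staining cannot tell you which ROS change drives the shape. Back up the DHE shift with nitroblue tetrazolium, and describe the widening as an iodide effect accompanied by both changes.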